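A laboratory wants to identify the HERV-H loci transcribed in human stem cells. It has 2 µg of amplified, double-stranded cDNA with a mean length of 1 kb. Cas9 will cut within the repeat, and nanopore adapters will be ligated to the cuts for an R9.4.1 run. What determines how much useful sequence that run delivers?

A read arises when an adapter's motor-bearing strand joins an insert's 5′ phosphate. Dephosphorylating before cutting therefore favours reads from fresh cuts.

However, the adapter's other strand brings its own phosphate and needs only a dA-tailed 3′ hydroxyl. Background molecules can thus probably acquire half-joined adapters, which survive cleanup and enter pores without delivering inserts.

Now count those sites. With two ends per molecule and 660 g/mol per base pair, picomoles of ends ≈ 3 × micrograms ÷ kilobases. This sample has 6 pmol, against 0.2 pmol for an equal mass of 30 kb DNA. Expect adapter in more than half the available pores.

It follows that the hydroxyls must go before Cas9 creates the wanted ends. Terminal transferase achieves this by adding ddG, which lacks a 3′ hydroxyl. Use 20 U with 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µL of transferase buffer for two hours at 37 °C. Inactivate, purify, dephosphorylate and cut.

Bound Cas9 hides one new end, so digest it and inactivate the protease before tailing and ligating, for about four times the data. Because the mechanism is inferred, verify that few pores show adapter.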